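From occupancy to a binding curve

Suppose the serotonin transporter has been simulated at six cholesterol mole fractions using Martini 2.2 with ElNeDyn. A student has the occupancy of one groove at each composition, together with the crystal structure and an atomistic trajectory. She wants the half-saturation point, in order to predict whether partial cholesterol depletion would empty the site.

A smooth binding curve can describe the wrong pocket. Because the elastic network acts on backbone beads, a core-facing side chain may turn into the membrane at every composition, altering binding while the fold appears sound.

Before fitting, measure the distance x from each bulky lining residue's outermost bead to a core backbone bead. Compare it with x₀ from the mapped crystal structure. Treat a sustained outward turn as artificial when experimental and atomistic evidence consistently place the residue inward.

The observed occupancy is p = f·p_native + (1 − f)·p_flipped, where f is the fraction of correctly oriented frames. If an artificial flip makes the two occupancies differ, or leaves too few native frames to judge, repeat the series from the correct orientation. Apply ½k(x − x₀)² to that residue throughout equilibration and production. Begin with k ≈ RT/σ², using the atomistic standard deviation σ, and tune only against orientation.

These settings are unbenchmarked, so confirm that x recovers and distant sites barely change. Then fit p = c/(K + c), with c the cholesterol mole fraction, and report the half-saturation point K from both series.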